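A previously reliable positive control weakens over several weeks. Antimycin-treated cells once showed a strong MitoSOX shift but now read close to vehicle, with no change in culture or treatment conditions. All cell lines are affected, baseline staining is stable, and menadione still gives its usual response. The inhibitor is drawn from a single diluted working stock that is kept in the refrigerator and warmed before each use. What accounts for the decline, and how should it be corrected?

The antimycin working stock has most likely lost potency through weeks of dilute storage and repeated warming. Stable baseline staining and a normal menadione response show that the dye and cytometer are working, while a decline in every line points to a shared reagent. In aqueous solution, antimycin can also precipitate or stick to plastic, lowering the delivered dose.

1. Make a new stock, preferably from powder, at 10 mM in absolute ethanol or anhydrous DMSO.

2. Store dated, tightly capped, single-use aliquots at −20°C, protected from light.

3. Dilute into warm medium just before use, mix promptly, and discard leftovers. Keep the solvent at about 0.1% or less and match it in the vehicle control.

4. Confirm the diagnosis in one cell line by comparing old and new antimycin at the usual dose, alongside vehicle and menadione. A restored shift with only the new stock settles it. Including 1, 3 and 10 µM is worthwhile with a new lot, since antimycin A is usually sold as a mixture of related compounds.

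If the new preparation also fails and came from the original powder or concentrate, replace that source. Menadione can serve as the staining control meanwhile, and 1 µM rotenone provides a separate check that the cells respond to respiratory inhibition.

Review the experiments run during the decline. Those using antimycin only as a positive control may still be usable, particularly if menadione was included, but those using it as the experimental stimulus should be repeated because the effective dose is unknown. Logging the control's fold change for each run will expose any future drift early.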